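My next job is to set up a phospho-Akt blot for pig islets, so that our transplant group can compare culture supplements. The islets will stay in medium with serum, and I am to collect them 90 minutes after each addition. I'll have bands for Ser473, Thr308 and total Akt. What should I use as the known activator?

I can't assume IGF-1 will do. In non-diabetic human islets cultured with serum, it can leave phospho-Akt flat at 90 minutes, while IGF-1 plus the sensitizer MSDC-0160 raises both sites. The reason is unknown, labs' results differ, and pig islets need their own check. I'll compare vehicle, each agent and both within several preparations, normalizing to total Akt. If nothing rises, I'll test the ligand and blot in responsive cells. I'll keep IGF-1 alone if it works reproducibly, and choose the combination if only that does.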